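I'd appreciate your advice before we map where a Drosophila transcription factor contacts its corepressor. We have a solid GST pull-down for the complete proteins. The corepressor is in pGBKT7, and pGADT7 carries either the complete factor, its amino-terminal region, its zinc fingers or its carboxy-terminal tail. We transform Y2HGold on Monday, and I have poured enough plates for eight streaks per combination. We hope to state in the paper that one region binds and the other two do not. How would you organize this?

Pour more plates, because you should examine 50–100 colonies one by one for each combination. Proteins that really bind can leave 80–95% of co-transformants without reporter activity. If one colony in twenty responds, eight streaks miss the interaction about two times in three, and you could publish a binding region as a negative. Pooled inocula hide that frequency, and expression checks cannot expose it.

1. Select co-transformants on medium lacking leucine and tryptophan. For every combination, include the bait with empty pGADT7 and the prey with empty pGBKT7.
2. Run the complete factor first, using 100 colonies and the scoring below. The low percentages rest on slim evidence, so you need your own estimate of the responding fraction, p.
3. Size the fragment tests with n ≥ ln(0.05)/ln(1 − p). This gives 29 colonies at p = 0.10 and 59 at p = 0.05, but only ensures a 95% chance of seeing at least one responder. Use 100 for any region you intend to report as negative, and sample the controls equally.
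4. Patch each colony thinly on a gridded X-α-Gal plate lacking leucine, tryptophan, histidine and adenine, then on a plate lacking just the first two.
5. Choose one scoring day, three to five days later. A patch must grow and turn blue to count, and the denominator is the number alive on the second plate.
6. Run Fisher's exact test against each control. Six of 100 versus none of 100 would give a two-sided P of about 0.03. Patch more if you are near the threshold.
7. Accept a region when its excess holds in a separate transformation, even though most of its colonies may do nothing.

In the paper, give the counts and describe 0/100 as "not detected", with a 95% upper bound around 3%. Put infrequently responding fragments through your GST assay too. Colony percentages are not affinities, and the two assays may rank the regions differently.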